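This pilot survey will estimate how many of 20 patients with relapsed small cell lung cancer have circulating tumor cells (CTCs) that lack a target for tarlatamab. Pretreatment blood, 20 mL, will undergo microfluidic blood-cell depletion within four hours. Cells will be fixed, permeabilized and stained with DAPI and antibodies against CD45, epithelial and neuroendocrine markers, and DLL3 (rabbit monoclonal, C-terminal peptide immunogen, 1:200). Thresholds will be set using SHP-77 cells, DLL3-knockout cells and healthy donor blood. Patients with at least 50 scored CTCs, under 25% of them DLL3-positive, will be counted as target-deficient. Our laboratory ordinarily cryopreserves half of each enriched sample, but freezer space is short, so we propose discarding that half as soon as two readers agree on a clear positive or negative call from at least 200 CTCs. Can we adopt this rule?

Your rule is safe if a clear call leaves nothing for the second half to resolve. Counting error is little threat, since with 200 cells the standard error near your 25% cutoff is about three percentage points, and clear calls will lie well away from it. Depleting blood cells avoids selecting only epithelial CTCs, and processing within four hours limits deterioration. The knockout cells and donor blood cover nonspecific staining reasonably well.

That leaves whether the stain measures what the drug needs. Tarlatamab binds the extracellular part of DLL3 on the cell surface. DLL3 is a type I membrane protein, so an antibody against a C-terminal peptide probably recognizes its cytoplasmic tail. You are also permeabilizing the cells, and much DLL3 can reside in the Golgi. A cell could therefore stain brightly while offering little accessible target. Conversely, a form with an altered tail could stain poorly and still bind the drug, although that seems less likely.

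Would your safeguards reveal this? SHP-77 and knockout cells distinguish presence from absence of the protein, but cannot show that total staining tracks surface display in patients. Two readers would agree on the same misleading signal, however many cells they counted. I can't say that any patient will be misclassified, but each would shift your estimate by five percentage points, and clear positives are where missed target deficiency would hide.

The frozen half is your only means of checking, because pretreatment blood cannot be redrawn once therapy starts. Assuming one or two vials per patient, discarding would save at most 40 vials, less than one standard box.

So I am confident you should not adopt the rule. Keep all the halves, frozen viable and unfixed, until you have compared the calls with staining of unpermeabilized cells using an antibody against the extracellular domain.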